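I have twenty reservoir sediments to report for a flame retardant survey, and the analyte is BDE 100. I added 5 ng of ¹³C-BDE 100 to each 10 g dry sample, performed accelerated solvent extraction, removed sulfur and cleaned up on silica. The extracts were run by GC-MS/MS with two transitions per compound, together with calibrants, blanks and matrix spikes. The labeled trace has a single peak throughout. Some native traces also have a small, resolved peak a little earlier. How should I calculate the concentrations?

Use ordinary isotope dilution with one peak per channel, and leave the earlier peak out.

An earlier peak belongs in the total when it forms from the analyte itself. That happens with the hydroxylated compound 6'-OH-BDE 100, whose native and labeled forms both partly become another OH-pentaBDE, especially after accelerated solvent extraction. The product then shows in both LC-MS/MS channels, and the two areas are added in each. You are measuring BDE 100, which has no hydroxyl group, and your label remains a single peak after extraction. Your extra signal has no labeled partner and may be another pentabrominated congener or a matrix component. Including it would inflate the result.

1. Locate labeled BDE 100 in each injection and use it as the retention reference.
2. Accept the native peak that coelutes with it, provided that both transitions are present and their ratio meets your laboratory's tolerance.
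3. Integrate that peak and the label with consistent baselines. Calculate R = native area/labeled area for calibrants, blanks and samples.
4. Fit R = a × (native/labeled concentration ratio) + b to the calibrants, and check that your samples fall within the calibrated range.
5. Calculate C = [(R − b)/a] × M/W. Here M is 5 ng and W is 10 g, so multiply the bracketed term by 0.5 to get ng/g dry weight.
6. Review the procedural blanks, since laboratory dust can carry these flame retardants. Assess label recovery and native spike recovery against your usual acceptance limits.
7. Report the concentrations with recoveries and quantification limits, qualifying any sample that fails a check.

If the survey also needs the identity of the small peak, compare it with authentic standards of other congeners and report it separately.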